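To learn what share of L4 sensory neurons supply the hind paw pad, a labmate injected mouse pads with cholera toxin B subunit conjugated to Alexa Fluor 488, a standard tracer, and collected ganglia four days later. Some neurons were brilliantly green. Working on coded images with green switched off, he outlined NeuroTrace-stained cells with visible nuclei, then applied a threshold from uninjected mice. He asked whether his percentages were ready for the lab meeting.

Keep the analysis as it stands, and report 100 × P/N for each mouse, where N is the number of outlined neurons and P is the number above threshold.

NeuroTrace outlining becomes questionable when the labeling itself disturbs the counterstain. That can happen after a high intrathecal dose of AAV9-GFP, when some neurons with intense reporter expression lack Nissl signal and others are replaced by satellite cell nodules. Such tissue calls for a search of the GFP channel for overlooked neurons, together with lesion scoring.

His label is a ready-made fluorescent tracer carried up the axon. The neurons received no vector and are making no reporter, so a brilliant cell has simply accumulated plenty of dye. Its brightness gives no reason to expect a loss of Nissl staining, and neither an extra counting pass nor additional histology is needed.

Coding the images, hiding green during selection and using a single control threshold were the right precautions. He can present the values as the percentage of L4 neuronal profiles labeled from the pad.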